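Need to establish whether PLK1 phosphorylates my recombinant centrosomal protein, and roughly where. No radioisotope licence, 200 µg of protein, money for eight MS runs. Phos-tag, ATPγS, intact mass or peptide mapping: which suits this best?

Use peptide mapping, ideally after a Phos-tag gel to check the reaction. Mapping is the only one of the four that tells you where, and you have ample protein.

Incubate 5 µg of substrate with 100 to 200 ng of active PLK1 in 50 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT and 200 µM ATP at 30 °C for 15 and 60 minutes. For the gel, include controls without kinase and with 1 µM BI 2536. Start with 25 to 50 µM Phos-tag, keeping EDTA out of the samples. An absent shift doesn't exclude phosphorylation.

I'd spend the runs like this, controls first:

- Use six for tryptic digests of three substrate-plus-ATP controls and three 60 minute reactions, without enrichment. Even bacterially made substrate can give sporadic phosphosites that one control would miss. Not every preparation does, so check yours, and credit PLK1 only with sites whose peak areas rise reproducibly above the controls.
- Keep two for reactions with and without kinase, using Glu-C or chymotrypsin to fill coverage gaps, or TiO2 or Fe-IMAC enrichment if signals are weak. Treat sites found only here as provisional.

PLK1 favours Asp, Glu or Asn two residues before the site and a hydrophobic residue after it. Confirm your best candidates with alanine mutants. If phosphorylation is poor, try priming with CDK1/cyclin B, which often creates the PLK1 docking site, and include a CDK1-only control.

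ATPγS with alkylation and a thiophosphate ester antibody is a useful yes or no fallback if nothing shifts. Intact mass is better for counting phosphates, provided the protein is reasonably small and homogeneous.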